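Fluorescent probes made from bacterial capsule sugars are designed to count the B cells whose antibodies recognise them. The approach works with pneumococcal sugars lacking sialic acid. Group B streptococcal sugars, however, also stain other B cells, probably because their sialic acid engages a different receptor. Requiring the same probe to bind in two colours does not remove these cells.

A method's selectivity can thus lapse in a new application, and repeating the signal merely repeats the mistake. Consider a case from water testing.

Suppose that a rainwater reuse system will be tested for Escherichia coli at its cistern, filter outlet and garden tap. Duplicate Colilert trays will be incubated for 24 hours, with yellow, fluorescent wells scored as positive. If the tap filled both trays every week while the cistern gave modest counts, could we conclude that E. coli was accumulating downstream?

One scoring rule is being applied to communities of unknown membership, where anything that satisfies it is counted as the target. The well's enzyme reactions correspond to probe binding, and duplicate trays to the two colours. Another bacterium resident at the tap could produce a reproducible excess, sending engineers after contamination that is not there. Unlike the B cell case, there is no receptor to block, so the growth must be identified.

Such interference is only a possibility here. It is established for Legiolert, the comparable Legionella test, whose false positives can saturate one sampling point time after time while a connected point gives true positives. Withhold the conclusion until randomly chosen positive wells from every tray, large and small, have been tested by an independent species-specific PCR. Retain the trays meanwhile. If any well fails, test the others and derive the concentration from confirmed wells only.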